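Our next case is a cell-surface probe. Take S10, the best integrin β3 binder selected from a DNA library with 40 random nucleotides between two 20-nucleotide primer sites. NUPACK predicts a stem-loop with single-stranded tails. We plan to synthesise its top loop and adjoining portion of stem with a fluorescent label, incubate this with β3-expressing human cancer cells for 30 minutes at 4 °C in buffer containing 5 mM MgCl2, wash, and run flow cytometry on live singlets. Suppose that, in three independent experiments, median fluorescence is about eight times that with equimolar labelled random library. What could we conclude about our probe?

I first wonder what the trimming does. The tails and lower stem were present during selection, and a NUPACK prediction can't guarantee that they are dispensable for folding or contact. But the eightfold signal comes from the trimmed, labelled molecule itself. Any damage large enough to make it useless would have left it near background. It may have lost some affinity relative to S10, but it evidently still binds.

Next I consider what the label and buffer might contribute. Dyes can stick to membranes, and magnesium can encourage DNA to associate with cells as well as to fold. With the same dye and buffer, the equimolar library experiences both effects. It may differ in length and in quenching by neighbouring bases, but I wouldn't expect either to produce eightfold, particularly as longer DNA tends to stick more. Thirty minutes at 4 °C suppresses endocytosis and nuclease activity, washing removes loosely held DNA, and gating on live singlets excludes dead cells and clumps that soak it up. None of these steps plausibly manufactures the difference.

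Finally, I ask what the probe is binding. Its origin makes β3 the likeliest partner, but the library comparison tests dependence on the DNA sequence, and these cells carry many other surface proteins. That limits how I word the claim without giving me a particular reason to suspect another target.

I would conclude that the shortened probe binds the surface of these β3-expressing cells well above random DNA and works as a flow stain under these conditions, consistent with retained β3 recognition. The removed sequence is not essential for that binding. To call the probe β3-specific I would show loss of signal after β3 knockout or knockdown, and to claim unchanged affinity I would titrate it alongside full-length S10.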